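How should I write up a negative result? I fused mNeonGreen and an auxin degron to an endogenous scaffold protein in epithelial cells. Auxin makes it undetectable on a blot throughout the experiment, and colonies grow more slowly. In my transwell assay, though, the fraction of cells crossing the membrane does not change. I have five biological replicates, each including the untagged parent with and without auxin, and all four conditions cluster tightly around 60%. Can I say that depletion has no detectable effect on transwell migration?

Yes, your data support that statement.

A negative result from a fluorescent degron line misleads when the fusion has already damaged the protein. If migration needs more activity than the fusion supplies, vehicle-treated cells start out impaired, and removing the protein lowers migration no further. A colony phenotype would not exclude this, because growth may need less activity. The warning sign is a tagged line that migrates well below its parent without auxin.

Your tagged line migrates just as well as the parent in the same assay. There is no hidden defect for the auxin effect to disappear into, so carry on with the usual analysis.

1. For each replicate, write down the fraction crossing for the untreated parent (P), the tagged line with vehicle (V) and the tagged line with auxin (I).

2. Report the tagging cost, 1 − V/P. With both values near 60%, it is near zero.

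3. Show that auxin leaves the parent unchanged, which addresses effects of the compound itself.

4. Calculate the depletion effect, 1 − I/V, for each replicate. Give the mean and a confidence interval, treating the five biological replicates as your sample size. The interval tells readers how large an effect you could have missed.

5. Put the immunoblot beside the migration plot to show that the protein was depleted while the cells were crossing.

6. Word the conclusion to fit the measurement: depletion to below the blot's detection limit did not measurably change transwell migration under these conditions.

You do not need to remake the line with a minimal degron and a short epitope. That is a good default when starting from scratch, but a fluorescent line that matches its parent in the assay of interest needs no replacement. If you later move to another assay, such as migration through a gel, include the parent again, since this check covers only the transwell.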